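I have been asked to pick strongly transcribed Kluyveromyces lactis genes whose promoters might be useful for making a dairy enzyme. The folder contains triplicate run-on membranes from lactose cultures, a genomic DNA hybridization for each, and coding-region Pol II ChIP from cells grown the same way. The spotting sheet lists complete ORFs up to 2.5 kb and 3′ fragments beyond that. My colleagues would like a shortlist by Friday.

These spots record label added by polymerases that keep moving during the reaction, which may explain why run-on labeling leans toward 3′ ends. Genomic DNA never undergoes that reaction, so dividing by it handles probe differences but can leave short genes looking too active. I could end up recommending a promoter because its ORF is small.

My first impulse is to level the step at 2.5 kb, but that would keep the smooth decline within each group. I should retain only as much decline as ChIP shows.

I'll normalize and average the run-on/DNA ratios, then turn both assays into log2 z-scores across common genes. I need four lowess fits against length, one per assay per probe type, beginning at a 20% span. From each gene's run-on z-score, I'll subtract its group's run-on-minus-ChIP curve difference. Multiplying by the original run-on log2 standard deviation and adding back the mean gives my ranking values.

I can't assume that findings from one Saccharomyces platform transfer here. If the curves overlap, I'll leave the values alone. Otherwise I'll correct them and confirm that they follow ChIP's trend across the boundary.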